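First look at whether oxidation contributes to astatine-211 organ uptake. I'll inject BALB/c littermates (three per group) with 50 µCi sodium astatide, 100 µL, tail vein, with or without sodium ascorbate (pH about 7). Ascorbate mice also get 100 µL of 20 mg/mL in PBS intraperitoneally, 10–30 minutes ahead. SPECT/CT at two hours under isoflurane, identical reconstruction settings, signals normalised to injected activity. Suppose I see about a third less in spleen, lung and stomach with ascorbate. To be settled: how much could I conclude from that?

I could take this as preliminary support for oxidation contributing to uptake, provided the drop clearly exceeds the scatter among mice.

Could ascorbate shift the tracer nonspecifically? The pretreatment is 2 mg, roughly 10 µmol, at neutral pH, adding only a few percent to extracellular sodium and fluid. It will not alter photon attenuation or compete appreciably at the iodide transporter, so those routes are unlikely to remove a third of the signal. Keeping astatine reduced is the simpler explanation, especially in spleen and lung, which do not concentrate iodide. Three mice per group give only a rough effect size, and the protection could occur in the syringe, the animal or both.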